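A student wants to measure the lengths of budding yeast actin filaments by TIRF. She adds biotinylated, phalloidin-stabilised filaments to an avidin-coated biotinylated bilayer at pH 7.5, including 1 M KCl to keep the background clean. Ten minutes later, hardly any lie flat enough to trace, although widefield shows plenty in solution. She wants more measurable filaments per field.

The telling detail is avidin paired with molar salt.

**Why do so few filaments land?** Salt screens the attraction between positive avidin and negative actin, so biotin seldom reaches its pocket.

**What should she change?** She should load at 50 mM KCl, or keep the salt and use native streptavidin or neutravidin. This guidance is largely qualitative, so she should compare coverage using her yeast actin.

**Would better coverage prove biotin tethering?** No, charge alone might hold filaments. She should test biotin-blocked avidin and choose neutravidin if many still stick.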